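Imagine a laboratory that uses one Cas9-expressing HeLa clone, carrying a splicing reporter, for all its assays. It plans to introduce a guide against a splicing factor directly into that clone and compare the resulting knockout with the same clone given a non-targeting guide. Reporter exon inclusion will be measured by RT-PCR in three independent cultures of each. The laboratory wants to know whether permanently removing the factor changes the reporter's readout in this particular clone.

**1. When can a control clone give the wrong baseline, and does that apply here?**

The difficulty arises when a clone stands in for a parental population that makes much more of the protein. Induced Cas9-only clones of BCBL-1 cells, for example, express far less viral ORF57 than their parental line. Comparing them with a knockout tests low protein against none, and might miss effects that occur at the parental level.

Here the knockout comes directly from the control clone, and the question concerns only that clone. Whatever amount of factor it makes is exactly the amount being removed. Even if ancestral HeLa cells make more, the clone remains the correct baseline.

**2. How should the comparison be carried out?**

Grow the control and knockout cultures together and harvest them at similar density. Confirm by blot, with a loading control, that the factor is present in one and absent from the other. Amplify across the reporter exon with primers in the flanking exons, keeping the PCR below saturation and including a reaction without reverse transcriptase. Quantify both products, correcting for length if the stain signal depends on DNA mass.

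For each culture, calculate percent spliced-in as 100 × inclusion/(inclusion + exclusion). The inclusion product alone would be misleading because it also rises and falls with reporter expression. Report the difference between the group means with a confidence interval.

**3. What should the laboratory conclude if the values are alike?**

Provided that the interval excludes a change large enough to matter, permanent loss of the factor has little effect on this readout in this clone. That statement makes no claim about other exons or about HeLa cells in general. It also holds if other proteins take over the factor's work, since the lasting outcome is what the laboratory asked about. It should run the two-way comparison as designed and accept the answer for its clone.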